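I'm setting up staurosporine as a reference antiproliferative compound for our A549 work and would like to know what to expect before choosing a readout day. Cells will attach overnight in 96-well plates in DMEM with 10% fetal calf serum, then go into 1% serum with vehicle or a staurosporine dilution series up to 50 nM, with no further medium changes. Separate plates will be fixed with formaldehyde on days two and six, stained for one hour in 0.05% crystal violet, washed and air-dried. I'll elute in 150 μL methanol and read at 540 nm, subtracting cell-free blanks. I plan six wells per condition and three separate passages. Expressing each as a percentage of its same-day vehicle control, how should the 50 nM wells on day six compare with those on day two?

Staurosporine inhibits A549 growth at low nanomolar concentrations, so 50 nM should hold cell numbers near or below their starting level throughout. The vehicle cells will keep dividing in 1% serum, although more slowly than in 10%. By day two they will have managed roughly one or two doublings, and by day six they will have pulled further ahead, even if growth eventually levels off without feeding.

Some treated cells may die and detach, and crystal violet cannot distinguish that from arrest. However, death would lower the treated signal further over time, pushing the comparison in the same direction. It would matter if you wanted to claim a purely cytostatic mechanism, but a reference compound only needs to reduce net growth reliably.

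The 50 nM wells should therefore be a clearly lower percentage of vehicle on day six than on day two. As a rough estimate, expect 30–60% on day two and under 20% on day six, making day six the readout with the larger separation.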